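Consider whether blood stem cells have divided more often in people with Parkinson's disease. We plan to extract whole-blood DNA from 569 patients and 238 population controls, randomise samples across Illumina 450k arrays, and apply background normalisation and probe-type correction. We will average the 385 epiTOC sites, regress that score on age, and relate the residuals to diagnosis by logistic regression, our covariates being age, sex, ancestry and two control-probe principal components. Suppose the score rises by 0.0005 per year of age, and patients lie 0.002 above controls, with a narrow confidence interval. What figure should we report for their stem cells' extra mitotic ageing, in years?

Let's start with the arithmetic: 0.002 divided by 0.0005 per year gives four years. To assign those years to stem cells, we need the difference to come from their division history, but we are measuring a mixture of their descendants.

The epiTOC sites gain methylation with division, including divisions after a cell leaves the stem cell compartment. Neutrophils are short-lived and recently made in the marrow, whereas memory lymphocytes have been through additional rounds of expansion and tend to score higher. Changing the mixture therefore changes the score even if the stem cells are identical. Randomisation and control-probe components handle technical variation, and none of our covariates measures that mixture.

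How large a shift would matter? Our signal is only 0.2 percentage points of methylation. If lymphocytes and granulocytes differ by roughly 0.02 to 0.04, as a working estimate, moving five percent of the cells between them changes the score by 0.001 to 0.002. That is two to four apparent years. Such a shift is realistic, because people with Parkinson's tend to have a higher neutrophil-to-lymphocyte ratio. On its own, that would probably lower their score and hide part of a real excess, while more memory or clonally expanded lymphocytes could raise it. We therefore cannot treat four years as an upper limit, and the narrow interval does nothing to remove the bias.

Our conversion factor has a related weakness, since blood composition also changes with age and contributes to the 0.0005 slope.

We should report no figure for stem cell mitotic ageing yet. We can report a whole-blood difference of 0.002, equivalent to about four years of the age trend, unadjusted for composition. Next we should estimate cell proportions from the same arrays, including naive and memory subsets where possible, and refit both the difference and the slope. Confirmation in purified granulocytes or CD34-positive cells would bring us closer to a stem cell claim.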